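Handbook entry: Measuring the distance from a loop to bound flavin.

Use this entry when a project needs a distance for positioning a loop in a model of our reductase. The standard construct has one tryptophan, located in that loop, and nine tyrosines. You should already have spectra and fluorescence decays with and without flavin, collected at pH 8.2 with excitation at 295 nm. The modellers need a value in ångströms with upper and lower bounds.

1. Measure a tryptophan-free variant at matched concentration, pH and settings, with and without flavin. Some protein tyrosines ionize near pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. Your decays may therefore mix emitters and give a distance belonging to no residue.

2. If the variant is essentially dark, keep your lifetimes. Otherwise, titrate its 295 nm absorbance against pH beside free tyrosine. A rise near pH 8 supports tyrosinate once impurities, unfolding and flavin changes are excluded.

3. If it emits, put 7-azatryptophan in the loop using a tryptophan auxotroph. Remeasure the decays, exciting at 310-320 nm and detecting near 380 nm to isolate the site. Confirm that unlabelled protein gives no band and labelled protein works normally.

4. Calculate E = 1 − τDA/τD from the lifetimes with and without flavin, then R = R₀(1/E − 1)^(1/6), using your actual donor's half-transfer distance R₀.

5. Cross-check against enhanced flavin emission, because removing flavin can alter the structure. If anisotropy shows an immobilized donor, report a range, since the usual orientation factor of 2/3 assumes free rotation.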